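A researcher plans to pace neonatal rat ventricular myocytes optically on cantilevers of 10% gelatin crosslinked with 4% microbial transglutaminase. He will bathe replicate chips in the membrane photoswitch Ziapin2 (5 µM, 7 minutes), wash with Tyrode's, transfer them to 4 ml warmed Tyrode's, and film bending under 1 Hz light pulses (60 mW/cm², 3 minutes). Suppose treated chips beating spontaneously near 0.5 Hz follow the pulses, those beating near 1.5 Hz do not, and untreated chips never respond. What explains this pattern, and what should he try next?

Pacing at 1 Hz is a convention suited to quiescent or slowly beating preparations, such as adult ventricular myocytes. It relies on each stimulus arriving before the tissue fires by itself. Neonatal cultures are spontaneously active, so only some meet that condition. At 0.5 Hz, a pulse every second pre-empts the next natural beat. At 1.5 Hz, the tissue fires every 0.67 seconds, so pulses meet refractory cells or merely advance an occasional beat.

The loading method also assumes that washing removes unbound compound, as it largely does on glass. Gelatin could retain some Ziapin2 and absorb light. However, thermal excitation needs a rapid temperature jump, and 60 mW/cm² on a thin, submerged gel should give only a small fraction of a degree per pulse. Any compound released would still act by entering membranes. Neither effect explains the dependence on spontaneous rate, and the untreated chips exclude light alone.

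The pattern indicates Ziapin2-dependent pacing with the ordinary limitation that it can accelerate a rhythm but cannot readily slow one. He should pace the faster chips at about 2 Hz, using pulses short enough to allow dark recovery, and check for one beat per flash.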